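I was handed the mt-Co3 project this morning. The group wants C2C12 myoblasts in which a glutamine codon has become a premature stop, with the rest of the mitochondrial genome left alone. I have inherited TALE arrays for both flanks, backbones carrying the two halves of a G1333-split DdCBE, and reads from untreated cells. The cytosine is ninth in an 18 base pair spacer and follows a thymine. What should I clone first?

Glutamine means editing the coding strand, so my cytosine is on the light strand. My instinct is to put G1333-C there too, but that would probably favour editing the wrong strand. I'll give G1333-C to the TALE recognizing the heavy strand and G1333-N to the light-strand TALE. This default has little evidence for light-strand targets, so I'll also sequence the swapped pair after a week.

If stray edits accumulate across the mtDNA, I'll reduce expression with a 3′ ribozyme, T2A linkage or both, aiming for untreated levels while checking that enough Co3 editing survives.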